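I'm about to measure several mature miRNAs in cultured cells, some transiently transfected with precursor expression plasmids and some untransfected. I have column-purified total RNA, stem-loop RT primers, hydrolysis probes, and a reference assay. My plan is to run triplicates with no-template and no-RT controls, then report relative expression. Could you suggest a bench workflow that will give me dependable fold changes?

Digest the RNA with DNase before reverse transcription. Columns carry over DNA, and precursor-encoding DNA can score as mature miRNA despite the probe. Your no-RT wells could stay clean throughout, because most of that signal needs the reverse transcriptase.

1. Mix 5 µg RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer, 40 units of RNase inhibitor, and water to 20 µL. Prepare a matching tube without DNase.
2. Hold both at 37°C for an hour, add EDTA to 5 mM, heat at 75°C for 10 minutes, and put them on ice.
3. Requantify, dilute to 2 ng/µL, and use 5 µL per 15 µL reverse transcription.
4. For each assay, estimate inflation as 2^(ΔCt treated − ΔCt mock), where ΔCt is target Ct minus reference Ct. If it equals one within replicate error, digestion is optional for that assay and sample type.
5. Process plasmid alone both ways to verify susceptibility and digestion.

Base your fold changes on treated RNA. Expect the greatest risk in transfected cells; genomic DNA is much weaker and should matter only for scarce miRNAs. Few assays have been examined, so check each of yours.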